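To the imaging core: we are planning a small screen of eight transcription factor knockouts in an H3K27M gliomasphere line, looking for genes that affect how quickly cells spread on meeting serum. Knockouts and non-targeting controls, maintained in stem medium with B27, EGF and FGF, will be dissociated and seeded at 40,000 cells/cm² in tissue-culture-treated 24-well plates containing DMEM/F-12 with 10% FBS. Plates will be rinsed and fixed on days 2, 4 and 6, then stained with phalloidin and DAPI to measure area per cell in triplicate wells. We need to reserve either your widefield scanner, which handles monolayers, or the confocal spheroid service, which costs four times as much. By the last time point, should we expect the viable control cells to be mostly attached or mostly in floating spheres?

The first thing that could keep your controls floating is carryover of stem medium, but residual EGF, FGF and B27 will be diluted at seeding, and none of them blocks adhesion. Dissociation may strip surface receptors and kill some cells, but the survivors typically recover within hours, and dead floaters don't bear on where the viable cells end up.

Once in the well, those survivors can stick to the plastic or to each other. Reaggregation would be favored in serum-free medium or on a low-attachment surface. Here, 10% FBS will coat treated plastic with vitronectin and fibronectin, so even small clumps should settle and spread. Could H3K27M prevent that? It restrains differentiation, so the cells may keep some stem-like character in serum, but integrin-mediated attachment doesn't require differentiation. Their usual growth as spheres says little about adhesion, since it occurs without serum.

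Next I would ask whether attached cells could lift off again by day 6. An overgrown sheet can retract into mounds or peel, but serum remains present throughout and often slows the growth of such lines, so I see no good reason to forecast a return to spheres. Crowding is more plausible as a measurement problem. Your seeding density leaves 2,500 µm² per cell, and if we assume two doublings, that falls to 625 µm², which a well-spread glioma cell can exceed. Late measurements therefore risk reflecting available space more than spreading ability, although confocal imaging would not solve that.

Finally, the rinse will remove anything still floating. That could hide poorly adherent cells in a particular knockout, but it should leave the controls largely in place as a layer suited to widefield imaging.

Expect the viable controls to be mostly attached on day 6. I would put that at about 90%, with the remainder reflecting quirks of your particular line. Reserve the widefield scanner, and compare cell areas at similar local density using the DAPI images you will already have.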